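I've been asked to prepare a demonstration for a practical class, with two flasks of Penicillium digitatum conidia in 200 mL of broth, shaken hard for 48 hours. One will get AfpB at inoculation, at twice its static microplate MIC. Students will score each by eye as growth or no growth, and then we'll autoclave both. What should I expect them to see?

I'm taking a concentration from still wells into a different sort of culture, where an inhibitor's strength may be quite different. AfpB does become much more potent in shaken flasks, though no one knows why, and about MIC/60 can already stop growth. That ruins an experiment if it needs treated mycelium or a partly inhibited culture.

Mine needs neither. The treated flask is meant to show no growth, and extra potency can only give that same score.

I expect plenty of mycelium in the untreated flask and none visible in the other. I'll use twice the MIC as requested and inoculate two days before the class.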